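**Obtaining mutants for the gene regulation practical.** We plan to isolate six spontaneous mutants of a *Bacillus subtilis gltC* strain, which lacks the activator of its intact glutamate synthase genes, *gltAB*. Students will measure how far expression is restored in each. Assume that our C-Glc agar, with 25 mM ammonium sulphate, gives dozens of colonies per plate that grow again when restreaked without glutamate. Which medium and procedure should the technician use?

The ammonium level becomes an obstacle when *gltAB* itself is deleted. About 10⁷ such cells give no suppressors on standard agar, and that selection calls for 134 mM ammonium sulphate with 74 mM urea. Here, standard plates already supply more true suppressors than the class needs, so follow the normal procedure.

1. Grow six cultures from separate colonies in medium containing glutamate. Separate cultures keep you from collecting siblings of a single mutant.
2. Wash the cells in glutamate-free medium, because carried-over supplement permits background growth.
3. Spread each culture on ordinary C-Glc at the usual density and incubate at 37°C until colonies are large enough to pick. A higher yield would bring no benefit.
4. Restreak one colony from each culture without glutamate, next to the parent. This purifies the isolate and confirms its phenotype.
5. Freeze the confirmed isolates promptly, so that further passages do not add mutations.

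Order the standard C-Glc plates, and issue the six isolates with the parent as their reference.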